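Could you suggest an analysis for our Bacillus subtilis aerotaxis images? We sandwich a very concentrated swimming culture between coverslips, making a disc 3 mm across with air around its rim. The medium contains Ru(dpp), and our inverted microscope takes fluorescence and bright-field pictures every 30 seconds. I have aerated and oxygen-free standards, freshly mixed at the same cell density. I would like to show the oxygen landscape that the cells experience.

Decide where the dye is readable before converting anything. If central cells run out of oxygen, stop and sink, their sediment dims the fluorescence from below. Oxygen also dims it, so an exhausted centre looks aerated. Your mixed standards lack that sediment and cannot reliably correct for it.

1. Trace any dense core in each bright-field picture, since its boundary can move.
2. Confirm at high magnification that its cells have stopped. This behaviour is known for E. coli, so check that your strain settles too, and that it swims in the same medium when aerated.
3. Mask the core and label it "inferred anoxic". Convert the whole disc only in frames without one.
4. In the swimming shell, average background-subtracted intensity by distance from the rim, flagging the crowded edge band.
5. Calculate F = I/I_air and c/c_sat = (F₀/F − 1)/(F₀ − 1), where F₀ is F for your oxygen-free standard. Use an empirical curve if quenching is nonlinear.

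The profile should approach zero where the mask begins. Measuring inside it would take something like lifetime imaging.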